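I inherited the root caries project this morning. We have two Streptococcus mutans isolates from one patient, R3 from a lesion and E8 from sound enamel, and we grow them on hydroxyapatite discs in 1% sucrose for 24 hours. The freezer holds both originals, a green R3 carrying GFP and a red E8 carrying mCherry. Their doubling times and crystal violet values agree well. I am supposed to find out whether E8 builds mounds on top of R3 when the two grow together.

The customary move would be to accept those growth checks and mix the two colored stocks, but then I could never tell an E8 mound from a mound caused by its label. An mCherry construct can turn one clinical isolate's lawn into aggregates while doing nothing visible to another isolate. Crystal violet could easily miss that rearrangement.

So my first job is cloning. I need red R3 and green E8 to complete the set. Then I will grow the four labeled strains and two originals on separate discs, in at least three independent runs.

All six get the same counterstain, spectrally clear of both proteins, plus fluorescent dextran to reveal glucan. I will take at least five stacks per disc and score lawn versus aggregates, coverage, aggregate size and thickness. Anything that repeatedly differs from its original by more than my replicates differ is out. If green and red E8 disagree, unlabeled E8 settles it. GFP gets no benefit of the doubt.

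Only then do I pick colors. Should red E8 alone fail, I will use green E8 with red R3, and keep the failed pairing out of every average. Should everything pass, I will run both color arrangements and see whether any mounds stay with E8. Should no usable pair remain, I will need another reporter or vector.

For the actual question, I will seed each chosen strain alone and the 1:1 mixture with the same total number of cells. I want each isolate's height, volume per area and overlap with its partner, using the same labeled strain alone as its reference. Side views must accompany projections, since the question is who sits on top.

I cannot predict whether anything will fail. Support for this artifact is sparse and descriptive, and it does not separate the protein from the resistance marker. The parent and color swap controls are my own safeguards, and the discs will have to decide.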